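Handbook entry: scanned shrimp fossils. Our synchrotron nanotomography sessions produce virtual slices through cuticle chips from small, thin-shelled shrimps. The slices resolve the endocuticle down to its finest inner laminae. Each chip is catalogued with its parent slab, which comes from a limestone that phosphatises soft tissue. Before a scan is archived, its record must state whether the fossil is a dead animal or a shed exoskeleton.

Most people first look for intact laminae and enter "carcass", as for lobsters. Thin-shelled moults can keep even the finest laminae, so no resolution justifies "probable carcass". How often they do is unknown.

1. Confirm that comparable shrimps routinely preserve muscle, because otherwise its absence means nothing.
2. Search the parent slab's whole animal. Muscle identifies a carcass.
3. Verify emptiness by comparing ultraviolet-excited spectra from several spots with known muscle and cuticle, since both glow.
4. Record well-exposed, empty bodies as moults, most confidently when only the carapace is missing after quiet, rapid burial. Leave the remainder indeterminate.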